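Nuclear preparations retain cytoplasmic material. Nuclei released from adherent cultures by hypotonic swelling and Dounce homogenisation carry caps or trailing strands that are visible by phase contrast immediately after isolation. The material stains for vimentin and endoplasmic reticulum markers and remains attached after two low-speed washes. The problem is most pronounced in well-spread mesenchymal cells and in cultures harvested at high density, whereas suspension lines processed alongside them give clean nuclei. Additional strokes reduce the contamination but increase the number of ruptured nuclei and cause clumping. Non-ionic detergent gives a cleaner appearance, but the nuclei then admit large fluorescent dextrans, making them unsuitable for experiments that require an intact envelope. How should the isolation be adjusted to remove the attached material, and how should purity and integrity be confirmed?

The material is most likely the perinuclear vimentin cage with trapped endoplasmic reticulum. It is best loosened before homogenisation, since shear strong enough to strip it also ruptures nuclei. Try these adjustments in order.

1. Harvest at 60 to 70% confluence and trypsinise to a rounded, single-cell suspension, which reduces spreading and matrix carryover.
2. Treat with cytochalasin B at about 10 µg/mL for 30 minutes at 37 °C to weaken actin attachments. This does not dissolve vimentin, but can ease separation.
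3. Swell for 10 to 15 minutes on ice in 10 mM HEPES, 10 mM KCl and 1.5 mM MgCl2 with protease inhibitors. Check every five Dounce strokes, stop at 80 to 90% release, and promptly add sucrose to 0.25 M.
4. Replace the washes with a density step, since washing cannot separate capped from clean nuclei. Layer nuclei in 25% iodixanol over 30% and 35%, spin at 3,000 g for 20 minutes in a swinging bucket, and collect the lower interface. Include 0.5% BSA to limit clumping.

Compare preparations with and without cytochalasin, sampling before and after the gradient, to identify which step helps. If caps persist, try centrifugal enucleation with cytochalasin. The resulting karyoplasts have intact envelopes but retain plasma membrane and a thin cytoplasmic rim, so they are unsuitable when direct access to the envelope is needed.

Assess purity by scoring at least 200 nuclei stained for DNA, lamin B1, vimentin and calnexin, supported by blots for tubulin and vimentin. A thin, even calnexin rim is expected because the outer nuclear membrane is continuous with the reticulum, so count only caps and strands.

Confirm integrity on unfixed nuclei by exclusion of fluorescent 70 kDa dextran, with Triton-treated nuclei as the leaky control and the suspension line as the benchmark. Choose the condition that yields the most nuclei that are both clean and sealed.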